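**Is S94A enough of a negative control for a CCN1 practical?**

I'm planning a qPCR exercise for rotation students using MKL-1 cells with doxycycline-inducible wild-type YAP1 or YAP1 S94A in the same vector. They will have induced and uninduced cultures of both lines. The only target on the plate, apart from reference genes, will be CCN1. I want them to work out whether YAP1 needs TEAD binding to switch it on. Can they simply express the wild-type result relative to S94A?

**Best answer**

Yes, they can.

That comparison causes trouble when the target is viral T antigen. In MKL-1, S94A pushes large T and small T transcripts up while wild-type YAP1 pushes them down, so the gap between them overstates repression. For that measurement, each construct has to be compared with induced GFP.

Your students are measuring only CCN1, which S94A does not induce in these cells. A control is judged by its behavior in the readout at hand, and here the mutant is a good negative. Have them proceed as usual.

1. Seed both lines at matching densities in biological replicates.
2. Add 2 μg/mL doxycycline to the induced cultures for 3 days, and grow the uninduced cultures alongside them.
3. Extract RNA, make cDNA from equal amounts, and run CCN1 and the reference genes, with no-template and no-reverse-transcriptase controls.
4. For each sample, calculate ΔCt as the CCN1 Ct minus the mean reference Ct.
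5. Subtract the mean ΔCt of induced S94A from the ΔCt of each induced wild-type sample to get ΔΔCt. Provided the primers amplify with close to full efficiency, the fold change is 2^(−ΔΔCt).
6. Do statistics on the ΔCt values, and look at the uninduced cultures for signs of leaky expression.

As with any mutant comparison, make sure both proteins are expressed. If CCN1 is undetectable in the control, have the students say so instead of calculating a fold change from an arbitrary Ct.

There is no need to build another line for this exercise. Use S94A as the calibrator, and read CCN1 induction by wild type alone as dependence on TEAD binding.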